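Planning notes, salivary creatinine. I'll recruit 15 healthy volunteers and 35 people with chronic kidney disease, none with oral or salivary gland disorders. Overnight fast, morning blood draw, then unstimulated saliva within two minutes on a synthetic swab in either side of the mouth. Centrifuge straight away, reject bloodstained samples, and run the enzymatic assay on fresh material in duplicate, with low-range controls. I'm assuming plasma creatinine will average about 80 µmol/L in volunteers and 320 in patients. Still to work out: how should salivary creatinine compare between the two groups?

Creatinine enters saliva mainly by passive diffusion, so the salivary level should follow plasma at a much lower concentration, roughly 10–15% of it in unstimulated samples. My assumed plasma means differ fourfold, and most of that contrast should carry through.

Could the side of the mouth matter, given that a swab collects locally? The glands on both sides receive the same blood, and I'm excluding the oral and gland disorders that might make one side behave very differently. Small differences in local flow could add scatter. To alter the comparison, the sides would have to differ severalfold and placement would have to track kidney status. Neither is plausible here, so either side will do.

As rough estimates, I expect 8–12 µmol/L in volunteers and 30–50 µmol/L in patients. The patients should be more widely spread, with the mildest cases approaching the healthy range. Salivary creatinine should be clearly higher in the kidney disease group, by about fourfold on average.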